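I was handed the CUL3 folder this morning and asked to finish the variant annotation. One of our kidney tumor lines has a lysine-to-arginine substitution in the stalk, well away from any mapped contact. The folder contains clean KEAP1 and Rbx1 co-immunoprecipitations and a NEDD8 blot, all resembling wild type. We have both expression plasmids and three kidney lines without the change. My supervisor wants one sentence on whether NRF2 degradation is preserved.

I am tempted to write "preserved," but nothing here involves NRF2. The scaffold can influence how well its adaptor binds substrate, even when the substitution is mild and the complex is intact. Support for that is slim and may not extend to KEAP1, so I need to measure it.

I will first titrate wild-type CUL3 until it clearly lowers NRF2 without saturating, then compare vector and variant at matched expression, keeping KEAP1 constant. The variant's drop in NRF2 divided by wild type's drop gives its relative activity.

The key missing blot is NRF2 recovered per unit of precipitated KEAP1 in those three conditions. I will add MG132 briefly beforehand, since surplus NRF2 left by an inactive ligase could disguise weak binding.

Then I will knock down CUL3 and KEAP1 individually in all four lines. If ours alone shows no NRF2 rise despite good knockdown, its pathway is probably already off, and I should also sequence KEAP1 and the NRF2 degrons. Half-life, ubiquitination and mRNA measurements will tell me whether turnover explains any difference. The sentence can wait until then.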